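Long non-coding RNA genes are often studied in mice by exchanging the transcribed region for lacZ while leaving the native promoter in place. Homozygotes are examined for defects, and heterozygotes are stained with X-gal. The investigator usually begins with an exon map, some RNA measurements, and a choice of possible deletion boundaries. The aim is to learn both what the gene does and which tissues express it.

These two aims can require different alleles. Removing nearly everything gives the surest null, but a retained promoter does not guarantee reporting. At Hotair, near-complete replacement from exon 1 produces the mutant phenotype without a working reporter, while replacement from exon 2 provides both. Neither correct targeting nor a phenotype therefore validates staining.

When expression is the priority, or a neighboring gene may share the promoter, keep the first exon and intron and begin replacing at exon 2. Supply lacZ with a start codon and Kozak consensus. Because the retained RNA may function, add a fuller deletion when a null is also required, and compare phenotypes.

Validate each allele by staining about five heterozygous embryos near day 12.5 for up to 24 hours, beside wild-type littermates and an established lacZ line. Compare the pattern with endogenous RNA in stage-matched wild types. Blank heterozygotes implicate the allele when the control stains and the RNA is present.

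Starting in exon 2 is a precaution drawn from one locus. Exon 1 reporters commonly work, and validated ones need no redesign.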